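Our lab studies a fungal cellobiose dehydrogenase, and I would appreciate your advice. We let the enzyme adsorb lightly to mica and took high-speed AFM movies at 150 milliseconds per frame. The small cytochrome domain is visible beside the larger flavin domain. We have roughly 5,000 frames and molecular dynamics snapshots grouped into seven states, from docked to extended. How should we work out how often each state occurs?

Each frame is assembled from successive lines, and your lightly adsorbed enzyme can slide and rock between them. Its outline therefore combines many poses. Whole-image matching to static templates can chase that outline and misplace the cytochrome domain, even with a calibrated tip and constrained tilt.

Reproduce that process in simulation. Render your snapshots with assorted tips and orientations, redrawing a Gaussian departure from the initial pose at each line. Starting standard deviations are 0.9 nm for translation, 2.5° for tilt, and 5° for in-plane rotation, bounded at 1.2 nm, 5°, and 10°. Include 0–0.3 nm white noise. Those settings suit tethered particles, so increase them until the simulations look at least as rough as your movies.

Train a vision transformer on at least a million min–max-scaled images, minimizing state cross-entropy plus 100 × mean squared error against undistorted partners. Classify centered, background-zeroed crops and count the states. Fit orientation last, matching only the assigned central structure to the denoised crop.

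Experimental testing is scant, so merge states confused on held-out trajectories and seek independent population estimates.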